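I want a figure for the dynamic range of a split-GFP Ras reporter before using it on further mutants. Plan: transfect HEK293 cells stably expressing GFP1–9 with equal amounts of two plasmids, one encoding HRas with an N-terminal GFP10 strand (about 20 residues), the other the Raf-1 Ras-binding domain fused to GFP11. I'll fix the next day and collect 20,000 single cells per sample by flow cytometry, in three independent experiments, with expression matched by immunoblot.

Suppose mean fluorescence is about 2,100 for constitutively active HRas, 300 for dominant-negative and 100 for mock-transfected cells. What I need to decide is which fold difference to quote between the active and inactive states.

The mock signal of 100 is cellular and instrument background that is present in every sample, so it should be subtracted before taking a ratio. That leaves 2,000 for active HRas and 200 for dominant-negative HRas. The raw ratio of 7 would understate the reporter's response.

Could GFP10 be distorting HRas behaviour? It would have to obstruct the effector-binding surface or interfere with membrane anchoring. The short tag is at the N-terminus, which tolerates even whole fluorescent proteins, and it leaves both the switch regions and the lipid-modified C-terminus intact. Both mutants carry the same tag at matched expression, and they are clearly distinguished, so the tag gives me no reason to adjust the figure.

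I'll calculate the ratio within each experiment using its own mock value, then report the mean and spread of the three. The figure to quote is (2,100 − 100)/(300 − 100), or about 10-fold between active and inactive HRas after background subtraction.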